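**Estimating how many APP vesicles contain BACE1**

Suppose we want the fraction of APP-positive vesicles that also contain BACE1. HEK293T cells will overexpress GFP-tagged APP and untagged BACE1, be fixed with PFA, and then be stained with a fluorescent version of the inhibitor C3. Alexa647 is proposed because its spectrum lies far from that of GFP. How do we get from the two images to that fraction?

The fraction is F = N(both labels) / N(GFP). A vesicle enters the numerator only if its probe signal is detectable, so failed staining would read as separation of the proteins.

For simple equilibrium binding, intensity is

I = b × T × L / (L + Kd) + B,

where b is dye brightness, T is the number of available binding sites, L is free probe concentration, Kd is the dissociation constant and B is background.

Choosing by spectrum considers b and B while treating Kd as constant. Yet the dye changes C3 binding: Alexa488 and Alexa568 improve potency about tenfold, whereas Alexa647 weakens it about tenfold. When L is well below Kd, specific signal scales as 1/Kd, so lost affinity can outweigh a darker background.

The probe must also work in the preparation. Alexa647-C3 stains live overexpressing cells but, for unknown reasons, fails on PFA-fixed ones. It would push F toward zero whatever the true overlap.

GFP occupies the Alexa488 channel, which leaves Alexa568-C3. Start at 300 nM for 15 minutes at room temperature, watching for extra dye accumulation. Set the detection threshold on cells preincubated with 2 µM unlabeled C3, then count vesicles and calculate F.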